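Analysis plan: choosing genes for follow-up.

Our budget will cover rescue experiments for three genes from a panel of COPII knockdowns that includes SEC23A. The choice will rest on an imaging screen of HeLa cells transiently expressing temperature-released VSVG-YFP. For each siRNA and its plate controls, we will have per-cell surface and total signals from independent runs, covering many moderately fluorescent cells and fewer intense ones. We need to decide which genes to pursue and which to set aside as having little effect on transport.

Ranking by well averages could wrongly eliminate a gene. SEC23A depletion lowers transport by only about a tenth in modest expressers, which dominate the average, but by nearly a third in bright cells. These figures are approximate and thinly supported. Whether other COPII knockdowns share the pattern is open, so we will examine each.

After ruling out camera and antibody saturation, we will keep healthy YFP-positive cells, including the brightest and those without surface stain. Each cell's score will be surface divided by total signal, both background-corrected. We will fix panel-wide YFP bins from our distribution before viewing treatment effects.

Within each bin, we will compare every knockdown with its control across runs, checking for similar expression and for stability when boundaries move. Sparse bright bins will receive more imaging before any gene is rejected. A gene will get a pooled score only if its effect is flat and overall expression matches the control.

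We will choose the three genes from reproducible losses within bins, and assess each rescue in the expression range where its defect appears.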